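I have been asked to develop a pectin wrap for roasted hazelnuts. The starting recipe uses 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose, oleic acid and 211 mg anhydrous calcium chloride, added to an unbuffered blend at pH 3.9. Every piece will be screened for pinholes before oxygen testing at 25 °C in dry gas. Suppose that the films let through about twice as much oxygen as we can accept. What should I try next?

Anyone would ask about pinholes first, but the screening will have removed those pieces.

What catches my eye is that the crosslinker goes into a mixture that is free to change pH, close to the pKa of the groups it must join. In that situation, adding a reagent can also change the number of charged sites open to it. The amount weighed out is then a poor guide to the number of links formed.

In my recipe, calcium chloride will pull the pH to about 3.5, where only half of pectin's carboxyls are ionized. I might read the leaky film as short of calcium, add more and crack it, or abandon a polymer that could have done the job.

So I will hold the calcium constant and change its counter-ion. Propionate gives about pH 4.8 and acetate about 4.4, and either can reduce oxygen permeance. Extra carboxylate bridges are probably the reason, though pH hasn't been separated from the salts' other effects. I will replace the chloride with 354 mg anhydrous propionate, which is still 1.9 mmol, and measure the cooled mixture's pH. If it is too thick to pour, I will spread it with a 1.2 mm blade gap. Because published experience is mixed, I will cast chloride replicates alongside and keep the change only if permeance multiplied by thickness falls.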